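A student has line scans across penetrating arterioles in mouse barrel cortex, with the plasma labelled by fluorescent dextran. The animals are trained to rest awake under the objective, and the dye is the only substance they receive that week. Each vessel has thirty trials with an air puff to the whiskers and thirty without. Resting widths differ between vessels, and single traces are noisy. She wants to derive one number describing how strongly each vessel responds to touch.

Model each trace as D(t) = D0 × [1 + g × r(t)] + noise, where D0 is resting diameter, r is the natural fractional response and g represents drug effects. Chlorprothixene can push g towards zero despite near-normal wide-field calcium, which is why about 1% isoflurane alone is preferred when anaesthesia is unavoidable. These mice are awake and unsedated, so g = 1. Averaging trials reduces noise, and rearranging gives the usual percentage, 100 × (peak − D0) / D0. Use it unchanged. Reported drug effects are mixed, so verify any future sedation against unstimulated trials.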